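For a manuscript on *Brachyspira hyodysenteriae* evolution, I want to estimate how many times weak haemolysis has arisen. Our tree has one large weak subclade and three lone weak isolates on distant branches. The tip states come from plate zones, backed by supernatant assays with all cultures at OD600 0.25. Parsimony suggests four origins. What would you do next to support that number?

Retest the three lone isolates in denser culture before counting origins. Some strains pass for weak on plates and in early broth but later reach full activity, and each such tip could add a false origin.

Run them first with a subclade member, then cover the remaining weak tips. Harvest independent cultures at OD600 0.25 and 0.55, within about 0.05, alongside matched strong and weak controls. Measure supernatant lysis of washed sheep erythrocytes as 100 × (sample − broth)/(detergent − broth), using absorbances from sterile broth and detergent controls. Dilute saturating samples.

Compare with the strong reference at each density, allowing for multiple testing and control scatter. Code tips as weak when clearly lower at both, strong but density dependent when they catch up, and unresolved when only early data exist. Support for 0.55 is slim, so look later if activity is still building.

Then repeat the reconstruction with and without the density-dependent tips. Never recode from branch position alone, because a lone isolate that stays weak may be a real independent origin.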